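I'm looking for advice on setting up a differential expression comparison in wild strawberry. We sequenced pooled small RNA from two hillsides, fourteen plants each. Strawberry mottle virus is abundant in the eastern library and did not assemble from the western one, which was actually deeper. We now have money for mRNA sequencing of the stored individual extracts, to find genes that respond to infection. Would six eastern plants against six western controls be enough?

**Accepted answer:** Establish which plants are infected before choosing a sample size. Your western controls could all carry the virus, and the eastern signal could come from a single plant.

Plants produce viral small RNAs through silencing, and some infected plants produce so few that extra depth still gives no contigs. The eastern yield is therefore no guide to sensitivity in the west. You might end up comparing two infected groups that differ in their silencing response.

With only 28 extracts, test every one by RT-PCR. Confirm that the primers fit your assembled virus, include known positive and negative samples, and sequence the amplicons to rule out host products. Repeat unexpected positives from a new extraction. Nobody can give you a dependable miss rate for this host, but these tests will show whether your library missed anything.

Calculate each hillside's prevalence as positives out of fourteen, with a binomial interval. Then choose positive and negative plants within hillsides and include hillside in the model. If few plants test negative, collect more before spending the money.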